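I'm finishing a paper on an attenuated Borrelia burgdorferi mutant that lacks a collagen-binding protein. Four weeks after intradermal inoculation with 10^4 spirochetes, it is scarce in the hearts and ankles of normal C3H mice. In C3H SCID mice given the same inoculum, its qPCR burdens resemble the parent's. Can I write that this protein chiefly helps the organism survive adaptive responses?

Not yet. In SCID mice, 10^4 organisms can let a poor colonizer catch up, concealing a defect of tenfold or more. Pilot both strains in that host at 10^3 alongside 10^4. If they diverge while the parent infects reliably and stays well above your qPCR limit, confirm with about ten fresh mice per group, including a complemented mutant. That would demonstrate a function independent of adaptive immunity. The evidence for this dose effect is slim, so check it directly and report both doses. Your present result shows only no detectable difference at 10^4.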